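Anyone staining Toxoplasma cysts would assume that identical buffers make different ages comparable. Yet continuous mild detergent strips a membrane-associated protein from the rim of older cysts much more readily, for reasons that remain unproven. The protein then seems to have moved inward.

Structural biologists meet a similar illusion when a complex treated with the cross-linker DSSO splits on a native gel while remaining whole in solution. The modification possibly weakens an interface, letting electrophoresis finish the job. In both cases, the procedure takes apart what it was meant to inspect.

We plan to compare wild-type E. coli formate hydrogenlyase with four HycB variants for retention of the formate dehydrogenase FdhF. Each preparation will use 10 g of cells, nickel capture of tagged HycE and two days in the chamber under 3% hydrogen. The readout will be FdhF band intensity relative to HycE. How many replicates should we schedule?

The comparison needs a weak contact to survive handling, and replication cannot recover differences that handling has erased. FdhF is as vulnerable as the cyst protein or the split interface, although the suspect here is hydrogen, which may loosen it by reducing HycF. Even wild type would keep only traces, making harmful and harmless substitutions look alike.

Purification under hydrogen preserves hydrogenase activity but loses FdhF, while air retains some despite damaging the [NiFe] site.

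1. Grow the cells fermentatively, then work in air from lysis onward.
2. Pilot wild type, confirming the co-eluting 80 kDa band by mass spectrometry. Expect partial occupancy.
3. Choose the replicate number from the scatter of FdhF:HycE ratios in independent aerobic preparations.
4. Purify every variant in air, alongside wild type.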